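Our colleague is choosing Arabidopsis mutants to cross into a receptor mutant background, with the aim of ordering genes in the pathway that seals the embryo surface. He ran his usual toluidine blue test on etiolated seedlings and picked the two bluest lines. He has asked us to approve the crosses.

Check the parents' embryos before committing months to crosses. Blue seedlings can come from well-sealed embryos, so these genes might matter only later. Dissect many intact embryos that fill the seed but are still immature, matching stages with wild type. Avoid young ones, since even wild type only begins resisting dye around mid torpedo. Apply 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 for one minute and rinse five times. Prioritize lines whose embryos stain while wild type stays pale, and score the double mutants the same way.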